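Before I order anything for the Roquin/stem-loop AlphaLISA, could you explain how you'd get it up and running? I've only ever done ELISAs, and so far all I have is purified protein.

Think of it as an ELISA without washes, where binding brings two beads together to produce light. First confirm that your reader has Alpha capability, with 680 nm excitation and 615 nm detection.

I'd order streptavidin donor beads, AlphaLISA acceptor beads against your protein's tag, and white 384-well plates. Untagged protein needs a non-blocking antibody and Protein A acceptors. You'll also want a 5′-biotinylated stem-loop with a spacer, such as the Tnf constitutive decay element, plus unlabeled wild-type and loop-mutant versions.

Start with RNase-free 25 mM HEPES pH 7.4, 100 mM NaCl, 0.01% Tween-20 and 0.1% BSA, avoiding azide, which quenches the signal. Heat the RNA to 95 °C for two minutes and snap-cool it. Cross-titrate protein and RNA from 0.3 to 100 nM, including wells lacking each. Incubate for 30 minutes, add acceptors for an hour, then donors for 30 to 60 minutes, each at 20 µg/mL in a final 25 µL. Handle donors in dim light and incubate in the dark.

Expect the signal to peak and then fall as the beads saturate, and choose concentrations below that peak. You're ready when wild-type RNA competes much better than the mutant. If binding looks nonspecific, add 10 µg/mL tRNA. If you mainly want a Kd, fluorescence polarization is cheaper and avoids bead avidity.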